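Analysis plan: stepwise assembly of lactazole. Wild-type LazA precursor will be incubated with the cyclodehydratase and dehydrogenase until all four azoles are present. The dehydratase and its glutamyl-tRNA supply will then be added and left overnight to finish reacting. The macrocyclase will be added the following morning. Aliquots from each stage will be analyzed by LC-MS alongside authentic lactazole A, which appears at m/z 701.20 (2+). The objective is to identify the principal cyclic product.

The predicted principal product is Dha4-lactazole, 18 Da below native, at m/z 692.20 (2+). Preinstalled azoles do not block dehydration, so with the macrocyclase withheld, all five free serines should react, including the one normally spared. We will check for a loss of about 90 Da during dehydration, against 72 Da for the native pattern. Because a native-only search would find just a minor product, we will extract 692.20, 701.20 and 710.21 with 0.1 m/z windows and locate the extra dehydration by MS/MS. We would expect 710.21 to dominate if dehydratase and macrocyclase were added together after the azoles.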